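Can an inhibitor work and leave no trace? Stimulate heart cells while cycloheximide blocks protein synthesis, and some transcripts lag at one hour but catch up by two, probably through stress signalling and lost repressors. Measured late, they seem never to have needed new protein. Recovery can hide any difference that we measure only once.

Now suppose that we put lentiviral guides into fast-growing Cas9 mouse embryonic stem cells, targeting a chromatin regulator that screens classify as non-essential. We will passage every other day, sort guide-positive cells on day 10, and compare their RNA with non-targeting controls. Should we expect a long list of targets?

The guide is our inhibitor, and day 10 is our two-hour sample. The route to recovery would differ, perhaps involving adaptation or overgrowth by functional cells, but the error would run the same way. The list may be short even if the regulator is important.

We know that sorted progenitor pools lacking a non-essential factor can respond strongly on days 3–5 and look normal by about day 7. Laboratories disagree on how general that is, so for stem cells it remains a suspicion. Test it by harvesting on day 4 as well, with matched controls, or on day 2 for an essential gene. Until you have looked early, a blank day 10 settles nothing.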